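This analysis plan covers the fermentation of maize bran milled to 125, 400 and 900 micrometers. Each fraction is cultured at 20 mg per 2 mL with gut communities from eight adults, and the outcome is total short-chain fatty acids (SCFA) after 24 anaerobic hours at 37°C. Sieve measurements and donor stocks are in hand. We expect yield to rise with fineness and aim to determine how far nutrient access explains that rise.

An analysis of bran alone could assign too much of the rise to access. Inert particles can produce a modest SCFA increase that grows with fineness, even after 24 hours in 5% glucose. Because the literature is inconsistent, we will estimate this effect directly, as should anyone reusing this plan.

Each community will also receive washed glass beads of all three diameters at 0, 20, 50, 150 and 500 mg. To prevent starvation from masking a response, the entire series will contain 5% glucose and will be repeated at a concentration approximating bran yields.

The model will be SCFA ~ bead size + bead mass + (1 | donor). A physical effect predicts higher yields with heavier loads and smaller beads.

We will compare fine-minus-coarse contrasts for bran and beads at similar surface area, taking bead area as 6 × mass / (density × diameter). The remainder will be reported as only an approximate access contribution, since the materials and carbon supplies differ.

Alkali leaching will be assessed through sterile and inoculated pH and a second bead material. We will describe these checks and both matching procedures as untested safeguards.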